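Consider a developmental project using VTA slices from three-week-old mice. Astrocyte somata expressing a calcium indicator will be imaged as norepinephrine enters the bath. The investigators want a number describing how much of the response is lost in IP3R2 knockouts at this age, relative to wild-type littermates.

The usual number is the fraction of cells responding, but it discards response size.

Write a soma's fluorescence as F(t) = F0[1 + s(t)] + noise, assuming that resting fluorescence F0 stays stable. Then (F − F0)/F0 estimates the response s(t). F0 must come from before the drug, because a running estimate climbs with a plateau and cancels it.

A count asks only whether s exceeds a threshold T, such as four baseline standard deviations. Responses of height A and A/3 therefore score identically whenever A/3 > T. Taking the maximum of s and its first-minute integral preserves the difference.

This matters in young adult VTA slices, where most knockout somata can cross threshold with a plateau about a third as high as wild-type oscillations. At three weeks, that pattern is something to check for.

Finally, a knockout-to-wild-type ratio needs a real response in its denominator, and labs differ on finding one. Establish it first, turning to hippocampal slices as a positive control if it is missing. Once it is confirmed, report responders' amplitude and area ratios alongside trace shapes.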